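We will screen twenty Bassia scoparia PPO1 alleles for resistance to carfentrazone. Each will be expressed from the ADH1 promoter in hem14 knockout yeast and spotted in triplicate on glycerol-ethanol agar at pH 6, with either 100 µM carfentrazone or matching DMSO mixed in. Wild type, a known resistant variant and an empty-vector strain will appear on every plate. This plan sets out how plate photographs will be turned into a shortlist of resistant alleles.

A hasty reading of the herbicide plates alone would label an allele sensitive when it merely supports growth poorly. Each spot will therefore be compared with its DMSO counterpart.

The opposite error, calling a sensitive allele resistant, arises when plate conditions let wild type grow. That is a risk when herbicides share a medium, since this yeast responds more to saflufenacil at pH 3 and more to carfentrazone at pH 6. Our only compound is carfentrazone, at 100 µM and pH 6, which stops nearly all wild-type growth and lets resistant variants grow densely. A second pH is unnecessary.

Routine control checks will apply. The empty-vector strain must fail to grow, both complemented controls must grow on DMSO, and the resistant control alone among them must grow densely on herbicide. Plates failing these checks will be repeated. Alleles that grow poorly on DMSO will be recorded as unscorable.

We will run the screen as designed and shortlist alleles that clearly outgrow wild type on carfentrazone in all three replicates.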